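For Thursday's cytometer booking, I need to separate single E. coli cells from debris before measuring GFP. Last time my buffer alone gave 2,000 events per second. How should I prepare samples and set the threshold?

Trigger on side scatter, and clean up the background before raising the threshold. Those 2,000 events per second could be particles or electronic noise.

- Filter PBS through 0.1 or 0.22 µm that day, discarding the first few mL. Clean the instrument, purge bubbles and run a blank. If counts barely change with sample flow rate, suspect noise or dirty sheath.
- Dilute cells to about a million per mL, roughly 1:500 from OD 0.5, vortex, and run at the lowest flow rate.
- Use logarithmic scales and adjust gains with bright GFP cells, backgating to locate them on scatter. Raise the SSC-H threshold until the blank gives under about 100 events per second without clipping the cells.
- Gate on FSC versus SSC, then use SSC height versus area or width to remove clumps. Collect 30,000 cells at no more than a few thousand per second.

Bring nonfluorescent cells to define autofluorescence, and check a twofold dilution. The cell rate should halve while median GFP stays put, otherwise dilute further.

If cells still overlap debris, trigger on a red DNA stain such as SYTO 62, with a stain-only control. Avoid triggering on GFP, which would discard your dim cells. If the blank stays high, ask the facility to check the sheath filter.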